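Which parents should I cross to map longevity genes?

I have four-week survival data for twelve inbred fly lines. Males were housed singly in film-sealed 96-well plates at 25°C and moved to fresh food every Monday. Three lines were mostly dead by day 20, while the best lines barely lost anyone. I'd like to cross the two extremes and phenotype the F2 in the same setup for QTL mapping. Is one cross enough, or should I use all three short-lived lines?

Best answer: Hold off on choosing parents until you know that ranking is real. Over a week, moist food under film can leave a well dripping with condensation. This appears to kill flies accidentally, and susceptibility varies by strain. You could map a perfectly reproducible locus for surviving damp wells.

If you scored daily, group your records by days since the Monday move and divide each day's deaths by the number alive that morning. A sawtooth that resets with new plates points to housing.

Then retest the candidate parents for the whole four weeks on replicate plates, some replaced weekly and others every 2–3 days, with conventional vials as a reference. Write down whether the dead are wet or stuck. If a short-lived line catches up under frequent replacement, don't treat it as an ageing line. Choose parents whose difference persists, and give the entire F2 the schedule the more sensitive parent needs.

Don't try saving labor with 24-well plates, which won't fix this and may be worse for older flies. Budget about eleven transfers instead of three. Only a few strains underpin this advice, which is another reason to test yours.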